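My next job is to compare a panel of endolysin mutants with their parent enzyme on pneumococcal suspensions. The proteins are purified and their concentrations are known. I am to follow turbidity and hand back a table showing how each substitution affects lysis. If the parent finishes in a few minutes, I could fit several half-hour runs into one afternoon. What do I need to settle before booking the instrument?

A hurried table could list a slow enzyme as dead. Pal shows how: without reductant, its non-catalytic cysteine mutants do little to pneumococci for an hour or more, then lyse them rapidly. At least one reaches roughly wild-type killing by three hours. The wild type itself has no detectable lag to warn anyone.

So I'll book a long slot and keep recording whatever is flat at half an hour. All enzymes get the same concentration and buffer, since both influence the lag. Enzyme-free cells run throughout, because their turbidity declines too. I'll correct for that decline, check the raw curves, and fit finished drops to a Boltzmann sigmoid. Lag and maximal rate get separate columns.

Will three hours be sure to catch everything? I can rely on it for those slow Pal mutants. For other enzymes or substitutions it is a check worth making, with no promise of late lysis and no established upper limit. I'll start with three hours, follow any drop to completion, and record flat traces as no lysis at the stated dose and duration.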